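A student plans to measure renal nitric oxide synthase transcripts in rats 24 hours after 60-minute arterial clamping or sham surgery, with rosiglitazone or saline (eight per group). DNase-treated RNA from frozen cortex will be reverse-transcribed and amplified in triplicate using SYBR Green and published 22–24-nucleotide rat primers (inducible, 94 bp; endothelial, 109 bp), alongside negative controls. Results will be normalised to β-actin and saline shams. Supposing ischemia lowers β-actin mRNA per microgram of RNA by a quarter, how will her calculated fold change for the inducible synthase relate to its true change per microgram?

Relative quantification divides the change in the target by the change in the reference. If β-actin mRNA per microgram falls to 0.75 of its sham level, its threshold cycle comes about 0.42 cycles later, and the calculation credits that shift to the target. The calculated fold change is therefore the true change divided by 0.75, provided that the target signal is faithful.

One threat to that proviso is that SYBR Green reports any double-stranded product, including a related synthase or primer dimer. This matters most in shams, where the inducible transcript is scarce. A constant background equal to the true sham signal would make a tenfold induction look like 5.5-fold before normalisation, and cancelling the reference effect at that induction would take a background of nearly 40% of the true sham signal. That much is unlikely here. The isoforms differ enough that two primers of 22–24 nucleotides should discriminate well, DNase treatment limits genomic template, and the negative controls should expose substantial dimer formation. Those controls cannot reveal an unintended cDNA product, but a single melt peak and a 94 bp band from sham samples would give adequate reassurance.

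Unequal amplification efficiency could also distort the ratio. However, short amplicons usually amplify close to doubling, and a target efficiency of 95% treated as 100% would add only about 9% to a tenfold change. That would modify the reference effect without displacing it.

Her calculated fold change should therefore be about 1.33 times the true change per microgram, an overestimate of one third. A true threefold rise would read as fourfold, and no change would read as a 1.33-fold rise. The factor cancels between the rosiglitazone and saline ischemic groups if β-actin falls equally in both. Against saline shams, multiplying the ischemic values by 0.75 recovers the change per microgram.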